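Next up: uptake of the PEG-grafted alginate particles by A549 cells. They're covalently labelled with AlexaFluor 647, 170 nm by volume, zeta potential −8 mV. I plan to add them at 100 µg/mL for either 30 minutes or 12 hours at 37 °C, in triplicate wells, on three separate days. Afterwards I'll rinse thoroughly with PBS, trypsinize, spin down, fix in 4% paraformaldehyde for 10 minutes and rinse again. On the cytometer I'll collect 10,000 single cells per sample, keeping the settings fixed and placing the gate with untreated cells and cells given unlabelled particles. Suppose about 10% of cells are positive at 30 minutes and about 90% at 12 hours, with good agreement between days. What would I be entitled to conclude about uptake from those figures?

A cytometer records fluorescence associated with a cell, so the first question is whether particles stuck to the outside could account for the positives. To overturn an uptake reading, surface particles would have to carry most of the 12-hour population over the gate after thorough rinsing, trypsinization, centrifugation and a further rinse. That is unlikely for PEG-grafted particles at −8 mV, which should adhere weakly and have no electrostatic attraction to the negative cell surface. Trypsin also removes many of the proteins that could hold them. In addition, surface binding at this concentration would tend to appear early, whereas a rise over hours fits endocytic accumulation, and 170 nm is a size that A549 cells readily take up. Residual surface signal could matter more among the few dim positives at 30 minutes, but it is unlikely to explain the increase.

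Released dye is another possible source of signal. However, the label is covalent, and free AlexaFluor 647 is highly charged and crosses membranes poorly, so a purified preparation should contribute little by that route.

The percentages also depend on a threshold. A modest shift in the whole population can carry many cells across the gate, and negative cells may contain particles below the detection limit. Going from 10% to 90% therefore does not mean ninefold more material, or that only a special tenth of cells takes up particles early. Background-subtracted median fluorescence from the same files would better describe the relative amount.

The figures support the conclusion that A549 cells take up these particles reproducibly and in a time-dependent way, with detectable signal in about a tenth of cells at 30 minutes and in the great majority by 12 hours at 100 µg/mL. Internalization is the likeliest source of most of the late signal. The data do not give particles per cell, the entry pathway or the intracellular destination, and confocal imaging would be needed for a direct claim about location.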